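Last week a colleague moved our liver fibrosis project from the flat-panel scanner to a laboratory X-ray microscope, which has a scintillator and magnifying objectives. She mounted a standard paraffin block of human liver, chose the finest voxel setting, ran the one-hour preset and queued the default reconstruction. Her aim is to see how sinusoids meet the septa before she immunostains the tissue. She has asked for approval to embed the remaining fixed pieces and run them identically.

Review: Hold the batch for now. Finer optics leave the underlying difficulty in place, since tissue and wax are close in density and the source is still weak. Such instruments can resolve cells in unstained paraffin, but performance is inconsistent between labs, particularly for liver.

She should give wax a fair test by cutting a narrow core, extending the scan to many hours, correcting drift and retrieving phase. Stained sections from that core will tell her what the scan misses. If sinusoids can be tracked between slices, she can embed the rest.

Otherwise, she should fill the spaces with air. The fixed, unstained pieces go through acetic acid, phosphate-buffered saline, ultrapure water and ethanol, and are then snap-frozen and freeze-dried to constant mass. She should scan them rigidly mounted in a dry, closed holder, then rehydrate and embed them for H&E and immunostaining.

Their layout should largely survive, though they may shrink to roughly 30% of their volume. Support for this route is slight, so she should measure shrinkage herself and test each antibody against conventionally processed neighbouring tissue.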